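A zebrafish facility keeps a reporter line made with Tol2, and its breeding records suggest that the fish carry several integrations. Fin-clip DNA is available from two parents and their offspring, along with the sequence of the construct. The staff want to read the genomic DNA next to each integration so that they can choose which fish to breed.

Most people would first count the places where a degenerate primer could bind, conclude that unrelated fragments must swamp the flanks, and order nested primers. Yet yield also depends on how often each site is used.

Let an outward construct primer copy T ends for L cycles, making TL strands. Then let a degenerate walker with the same 5' tail prime with probability p. One event completes a junction, giving TLp molecules tailed at both ends. Each of N background site pairs needs two events, giving Np². Tail-primed PCR roughly preserves their ratio:

junctions/background ≈ TL/(Np).

If N is a hundred times TL, junctions win when p is well below 1%. That is plausible because ten degenerate bases divide the walker into a million variants. Every additional permissive cycle erodes the advantage.

Hence, run about 20 cycles at 72°C and only one to three annealing at 55–65°C. Dilute 25-fold, reamplify with the tail for 23–29 cycles, and expect discrete bands to be junctions.

Support comes from maize, and p is unmeasured. Fewer copies may mean more background, so verify that single-primer reactions give no bands.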